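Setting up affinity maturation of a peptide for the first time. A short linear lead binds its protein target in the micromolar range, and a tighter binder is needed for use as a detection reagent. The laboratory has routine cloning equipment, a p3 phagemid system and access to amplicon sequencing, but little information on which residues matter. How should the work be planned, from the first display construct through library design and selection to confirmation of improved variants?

I would map the important residues first, then select from a focused library. Begin by displaying the lead on p3 with a short spacer, and confirm that free peptide competes for binding. Three alanines is a reasonable start, lengthened only if binding is lost. The long tagged linkers in antibody phagemids can make some hydrophobic peptides stick to blocked wells even when insert-free phage is clean. If your vector has one, compare both versions at matched titers on target and blocker alone before building the library. Micromolar binders can be faint in monovalent ELISA, so also compare recovery against insert-free phage.

Next, make every single substitution as an oligo pool, select once or twice in duplicate, and sequence input and output. Fix the essential residues, combine favorable substitutions, and randomize tolerant positions or three to four flanking ones. Around 10^8 transformants reasonably covers five NNK positions. If time is short, skip mapping and softly randomize the whole peptide, retaining about 50% parent residue per position.

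Select in solution for three or four rounds, lowering biotinylated target from about 1 µM to 100, 10 and 1 nM as recovery allows, and capturing briefly on streptavidin beads. Deplete on bare beads, keep a no-target arm, and add a 30 to 60 minute chase with excess unlabeled target in later rounds, because detection reagents need slow dissociation.

Rank variants by enrichment, check them by phage ELISA, and synthesize five to ten alongside the parent for SPR or BLI. Test the best in the intended assay and sample matrix. If affinity stalls, try cyclization, or tetramerize biotinylated peptide on streptavidin, which may be enough for detection.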